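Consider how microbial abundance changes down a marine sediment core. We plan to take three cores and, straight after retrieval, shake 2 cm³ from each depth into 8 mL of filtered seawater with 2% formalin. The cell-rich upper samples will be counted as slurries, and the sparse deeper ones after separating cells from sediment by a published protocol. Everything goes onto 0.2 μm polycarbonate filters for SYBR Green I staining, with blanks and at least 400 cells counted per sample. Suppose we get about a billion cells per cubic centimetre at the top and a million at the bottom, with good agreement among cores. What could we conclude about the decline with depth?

SYBR Green I makes cells visible by binding their nucleic acids, but sediment grains hide cells and add background, so only a little sediment can go on each filter. That works where cells are plentiful. Where they are sparse, we detach them and remove the grains, which lets us examine more material but leaves some cells behind. Our deep counts will therefore tend to run low relative to the shallow ones, and agreement among cores will not reveal this, because all three share the procedure.

Could that loss account for the decline? We have a thousandfold difference, so to produce it from a uniform population, the separation would have to recover only one cell in a thousand. Recovery varies with the sediment, but a working protocol generally returns something in the tens of percent. If we recovered half the cells, the true decline would be about five hundredfold. Even at a poor one in ten, it would be a hundredfold. Meanwhile, counting 400 cells gives a counting error of roughly 5%, and the blanks let us check for contamination in the sparse samples.

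We can conclude that microbial abundance falls steeply with depth, by roughly three orders of magnitude as counted, with separation losses likely to make the true fall somewhat smaller. This is the pattern we would expect as burial leaves cells with older, less digestible organic matter.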